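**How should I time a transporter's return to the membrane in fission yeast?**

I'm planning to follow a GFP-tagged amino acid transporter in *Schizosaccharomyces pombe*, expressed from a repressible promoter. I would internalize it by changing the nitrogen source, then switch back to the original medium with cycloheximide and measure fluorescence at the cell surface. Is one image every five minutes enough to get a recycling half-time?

**Best answer**

That interval is a reasonable start, but first find out whether your transporter recycles in cycloheximide. People generally expect cargo to do so. However, 0.1 mg/ml abolishes detectable return of plasmid-expressed Fur4-GFP in starved, refed *vps37Δ* budding yeast. Whether anything similar happens with your species and protein is an open question, and faster imaging would not rescue a blocked return.

Repress your promoter, give synthesis time to run down, and internalize the transporter in a strain that recycles it. Carry a non-recycling strain along to reveal any signal from residual synthesis. Then split the recycling culture, add cycloheximide to one half, and image both for an hour in recovery medium.

If neither half recovers, you have learned nothing about the drug and need another strain or different conditions. If they recover equally, your chase is fine, although you can't use the drug to block recycling. If only the untreated half recovers, omit cycloheximide and take your half-time from cells with promoter repression alone.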